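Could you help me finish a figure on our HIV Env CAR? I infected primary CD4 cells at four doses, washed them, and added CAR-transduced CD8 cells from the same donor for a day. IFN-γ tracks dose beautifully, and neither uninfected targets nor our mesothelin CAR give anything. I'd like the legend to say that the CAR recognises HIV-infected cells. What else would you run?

First run a plate with no CD4 targets. They keep releasing Env-bearing virions after washing, and those might trigger your CAR directly, giving the same trend and equally clean controls.

Give Env CAR, mesothelin CAR and untransduced cells a purified virion series, including zero, and read IFN-γ at 24 hours. An Env-CAR-only response means particles can activate it. If so, or until you know, write "response to cell-associated Env, virion-associated Env or both". To earn your preferred legend, add Env staining of unpermeabilised targets and a direct measurement of infected-cell lysis above controls.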